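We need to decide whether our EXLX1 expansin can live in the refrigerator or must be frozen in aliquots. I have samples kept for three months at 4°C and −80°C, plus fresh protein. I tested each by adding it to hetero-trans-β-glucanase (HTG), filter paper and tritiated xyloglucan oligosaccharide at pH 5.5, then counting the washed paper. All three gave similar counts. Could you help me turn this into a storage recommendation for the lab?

Your counts reflect HTG's own activity plus any expansin boost, and at pH 5.5 that boost is negligible. Dead and active samples would therefore look alike.

Before recommending anything, test fresh expansin against buffer at pH 4.5, 5.5, 6 and 6.8. Choose the largest reproducible ratio of blank-subtracted counts, which you should expect at 4.5. Include 0.33 mg/ml bovine serum albumin throughout so that inactive protein cannot easily mimic stimulation. Then read both stored samples against a fresh dose curve. This stability test needs validation, so confirm that it detects deliberately inactivated expansin.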